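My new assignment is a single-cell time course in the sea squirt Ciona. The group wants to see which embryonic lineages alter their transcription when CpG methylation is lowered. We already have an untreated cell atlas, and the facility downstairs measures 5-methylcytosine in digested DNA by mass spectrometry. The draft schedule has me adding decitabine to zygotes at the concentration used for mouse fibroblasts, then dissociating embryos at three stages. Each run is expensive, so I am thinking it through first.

Single-cell resolution won't rescue a drug that merely poisons embryos, and success in fibroblasts says little about how a cytidine analog behaves here. Before booking runs, I should compare decitabine, 10–100 µM zebularine and the non-nucleoside GSK-3484862 near 5 µM against solvent-treated siblings from three or more fertilizations. Mass spectrometry can establish demethylation, which deformities cannot. The gentlest consistently effective treatment that spares gastrulation and patterning goes forward, however modest its effect. Its average loss, d, and the standard deviation of paired losses, s, set my replication at roughly 8(s/d)² + 2 fertilizations.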